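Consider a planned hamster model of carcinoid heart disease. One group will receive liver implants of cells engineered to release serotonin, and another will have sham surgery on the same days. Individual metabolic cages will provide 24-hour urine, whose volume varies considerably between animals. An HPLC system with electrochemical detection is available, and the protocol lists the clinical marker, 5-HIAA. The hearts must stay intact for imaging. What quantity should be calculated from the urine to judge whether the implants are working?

A urinary metabolite reflects the whole body, so an apparently unchanged level cannot exclude a local excess of its parent compound. In mice with serotonin-secreting liver tumors, 5-HIAA can stay near baseline while urinary serotonin rises and the right heart valves enlarge. The cause is unknown, and results differ between labs. For hamsters, this is a possibility to test.

1. Because the metabolite need not track the parent, measure both serotonin and 5-HIAA. Check with spiked urine that serotonin is quantifiable, as it can be close to the detection limit.

2. An animal excreting an amount S of serotonin into a daily volume V gives a concentration S/V. That reading changes with water output even when S is constant.

3. Creatinine in the same sample has concentration C/V. Dividing gives (S/V)/(C/V) = S/C, which removes volume. The ratio tracks serotonin output provided that daily creatinine excretion is similar between groups.

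4. If an implant multiplies this ratio by k, it adds log(k) to its logarithm. Calculate y = log10(serotonin/creatinine) for each animal.

5. Concurrent shams supply the baseline under the same diet, housing and handling. Calculate D = mean y in implanted animals − mean y in shams. Then 10^D estimates k. Obtain a Welch confidence interval for D and back-transform its limits too.

6. Repeat the calculation for 5-HIAA. Start with about seven hamsters per group to learn which marker separates them.

7. D includes any effect of simply carrying a tumor, so add unmodified tumors of matched burden if possible. If they raise serotonin too, treat the signal as nonspecific and confirm the peak by LC-MS/MS.

Retain 5-HIAA if its rise is clear and reproducible. If serotonin alone distinguishes the groups, lead with it and report both. If neither does, measure serotonin in culture supernatant and in right ventricular blood from extra animals before rejecting the model.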